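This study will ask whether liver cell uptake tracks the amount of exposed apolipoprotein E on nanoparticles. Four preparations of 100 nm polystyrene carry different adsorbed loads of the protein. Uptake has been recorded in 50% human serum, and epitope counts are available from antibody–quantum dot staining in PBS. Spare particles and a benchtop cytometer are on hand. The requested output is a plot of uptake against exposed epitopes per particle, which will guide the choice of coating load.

The predictor will be remeasured in 50% serum depleted of apolipoprotein E. PBS counts may be ten to twenty times too high, probably because loosely associated serum proteins screen epitopes. That range rests on few targets, so we will measure each preparation in both media.

1. Because single particles scatter too weakly, we will illuminate many per event, starting near 10¹²/mL. Thresholds will come from probe-only medium, and concentration and settings will stay fixed.
2. We will titrate the probe, agitate for one hour at 37 °C, read unwashed, and fit background-subtracted means to a Hill curve.
3. Plateaus will become approximate counts through washed, labelled particles read by both cytometry and fluorimetry against same-batch dots, assuming one antibody per dot.
4. Serum exposure followed by washing and PBS staining will test epitope retention. PBS staining followed by washing and reading in serum will test optical interference. Residual free target will be assayed to exclude competition.

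Uptake will then be plotted against the serum counts. An association alone will not establish receptor binding.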